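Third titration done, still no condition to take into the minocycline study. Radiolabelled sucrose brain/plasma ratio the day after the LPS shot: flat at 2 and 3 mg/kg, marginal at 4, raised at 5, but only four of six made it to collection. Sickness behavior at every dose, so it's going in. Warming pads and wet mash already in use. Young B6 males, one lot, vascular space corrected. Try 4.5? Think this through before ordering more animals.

No, skip 4.5. It sits between a marginal signal and losing a third of the group, and six mice couldn't distinguish it from either neighbor. Even the result at 5 comes only from survivors. With delivery, supportive care and vascular correction covered, the likeliest explanation is that a single injection has no usable window in these mice. Less likely, you're missing the peak or diluting a regional leak in whole brain.

The schedule is the thing to change. A lower dose on two consecutive evenings can produce small-molecule leak in B6 mice with few deaths. Evening matters because brain inflammation tends to persist longer than after morning dosing. Results vary between labs, so check it with your sucrose assay first.

1. Get the amendment and vet's input, then pilot 2 mg/kg i.p. on two consecutive days against time-matched saline, about six per group. Inject one hour after lights-off (ZT13 on a 12:12 cycle), under red light, and give tracer 24 hours after the second dose.
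2. A single evening 3 mg/kg group collected at 24 hours will show whether repetition helps. If numbers allow, another at 12 to 16 hours will check for a missed peak.
3. Warming and mash stay, with equal warmed fluids for everyone. Check temperature and clinical score before each dose and overnight, with endpoints fixed beforehand.
4. Count cortex, hippocampus, thalamus and cerebellum separately, and check the sucrose stock's purity, since permeable contaminants raise the baseline and hide small leaks.
5. To go forward, look for roughly a 1.5-fold increase with at least 90% reaching collection across the pilot and a repeat cohort. That variance will size the minocycline study.

If leak is weak, try injections at 0, 6 and 24 hours, with tracer at 28 hours. Start at 1 mg/kg each, stepping up to 2 and then 3 mg/kg only if the leak is inadequate and the mice are coping. If that also fails, stop titrating LPS. Cold injury gives a dependable leak, though it changes the question to protection after focal damage.

For the eventual study, save plasma for cytokines, because minocycline could reduce leakage simply by damping systemic inflammation. For now, order only the pilot animals.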